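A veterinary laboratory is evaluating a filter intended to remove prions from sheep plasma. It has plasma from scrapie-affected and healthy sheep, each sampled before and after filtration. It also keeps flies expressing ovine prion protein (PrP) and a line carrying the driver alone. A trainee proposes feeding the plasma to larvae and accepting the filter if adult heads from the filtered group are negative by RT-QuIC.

**1. Could a useless filter pass this test?**

Yes. Even unfiltered infected plasma is expected to leave fly heads without detectable seeding, although it accelerates climbing loss and death. The seeding readout works after feeding brain, but that success does not carry over to blood fractions.

**2. What should the trainee measure?**

The trainee should give all four plasma preparations and buffer to both fly lines, then follow climbing and survival. At each age, calculate (N + top − bottom)/(2N) from the total flies and those in the top and bottom zones after tapping. Fit a slope for every vial. First establish that unfiltered infected plasma causes significantly faster decline than unfiltered healthy plasma, only in PrP flies. Then make the same comparison between the filtered preparations, and test whether the gap has shrunk.

**3. What can be concluded?**

A remaining PrP-dependent defect suggests incomplete removal, regardless of negative RT-QuIC. Its disappearance means activity was not detected. Sensitivity is unknown and the toxicity is not formally proved to be prions, so any safety claim needs an independent assay.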